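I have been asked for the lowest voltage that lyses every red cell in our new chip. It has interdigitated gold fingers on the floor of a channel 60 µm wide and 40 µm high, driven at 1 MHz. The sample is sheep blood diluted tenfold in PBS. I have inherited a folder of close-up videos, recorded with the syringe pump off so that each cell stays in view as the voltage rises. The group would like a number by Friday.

A threshold read from these videos could be far too high, or missing altogether. In PBS at this frequency, negative dielectrophoresis pushes resting cells onto the finger centres, where the weak field spares them. Flow would drag them across the strong fields at successive edges.

I'll record again while pumping, starting near 1–2 mm/s. Beginning at high voltage, I'll wait several transit times and check that cells enter but neither leave nor accumulate. Then I'll drop about 1 V per short run until survivors emerge, repeat at other speeds, and report each minimum with its speed.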